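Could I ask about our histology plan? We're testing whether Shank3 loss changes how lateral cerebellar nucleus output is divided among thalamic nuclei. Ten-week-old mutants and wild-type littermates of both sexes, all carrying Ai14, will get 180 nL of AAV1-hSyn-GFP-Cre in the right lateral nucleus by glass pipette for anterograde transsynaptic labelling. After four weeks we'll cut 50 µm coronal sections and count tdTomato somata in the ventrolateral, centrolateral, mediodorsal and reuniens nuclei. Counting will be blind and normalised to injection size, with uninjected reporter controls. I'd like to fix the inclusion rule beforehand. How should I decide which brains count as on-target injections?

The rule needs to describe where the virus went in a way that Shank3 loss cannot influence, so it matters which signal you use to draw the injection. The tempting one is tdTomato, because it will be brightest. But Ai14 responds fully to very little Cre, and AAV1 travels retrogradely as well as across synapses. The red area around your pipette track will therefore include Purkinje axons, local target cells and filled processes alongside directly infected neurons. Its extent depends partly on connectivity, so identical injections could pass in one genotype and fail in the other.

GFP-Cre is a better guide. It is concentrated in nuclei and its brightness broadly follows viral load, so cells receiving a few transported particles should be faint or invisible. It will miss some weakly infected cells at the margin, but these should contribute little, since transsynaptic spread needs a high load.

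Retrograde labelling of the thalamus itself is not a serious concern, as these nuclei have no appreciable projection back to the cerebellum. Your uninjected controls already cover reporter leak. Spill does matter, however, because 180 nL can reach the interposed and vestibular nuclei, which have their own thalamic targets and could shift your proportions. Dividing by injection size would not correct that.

How far the survey should extend depends on what else nearby supplies your four targets. Reuniens stands out, because its lateral nucleus input is poorly established, whereas it does receive parabrachial input. The parabrachial nucleus wraps around the superior cerebellar peduncle, the tract leaving your injection site, so fluid has a plausible path there. Whether a tidy core rules that out can't be worked out from anatomy. Experimental evidence, though sparse, suggests it doesn't: injections of this size can infect parabrachial neurons while looking contained, and may do so in every animal.

I would therefore set two conditions, scored in green and blind to genotype and thalamus. The bright core must lie in the right lateral nucleus and spare its neighbours, and the whole right parabrachial nucleus, including its external lateral part, must have no substantial population of core-bright nuclei at the same settings. Faint nuclei there may simply be transsynaptic. Log any scattered bright cells in retained brains, and because they still risk contributing, confirm the reuniens projection retrogradely before calling a change there cerebellar.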